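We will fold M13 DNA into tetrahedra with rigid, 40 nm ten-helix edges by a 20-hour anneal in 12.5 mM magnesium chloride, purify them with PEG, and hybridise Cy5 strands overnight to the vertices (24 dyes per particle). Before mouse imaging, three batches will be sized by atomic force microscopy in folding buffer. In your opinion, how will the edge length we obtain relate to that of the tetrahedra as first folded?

The particles you image will differ from the freshly folded ones in having been through PEG, gained Cy5 strands and settled on a surface, so the question is whether any of that alters an edge. Its length is set by roughly 118 base pairs along each of ten crosslinked helices. Even a 10% change would need the equivalent of about twelve base pairs gained or lost along the bundle.

Purification and labelling offer no good route to that. PEG precipitation can leave aggregates or lose material, but with magnesium maintained the bundles should resuspend intact. The Cy5 strands bind at the vertices, averaging six dyes each. They may add a little bulk or stickiness there, but 24 tethered dyes among roughly 7,000 base pairs cannot appreciably lengthen the helices as a heavily loaded intercalator could.

Adsorption is a more substantial concern, because mica and the tip can flatten a hollow tetrahedron, and this would affect all three batches alike, so their agreement would not reveal it. However, ten-helix bundles are very stiff over 40 nm, and the strain should mostly bend or open the joints. You may see low heights and distorted outlines while individual edges keep their length. Edges rising to an intact apex will look shorter in projection, so measure those lying on the mica.

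Tip broadening also survives calibration of the scanner and can add several nanometres or more to outer dimensions. It mainly affects widths and outlines, and has much less effect on distances measured along the ridge of an edge between its vertices.

I expect essentially the same edge length as first folded, about 40 nm, within roughly a few nanometres in all three batches. Imaging in folding buffer avoids drying and changes in ionic conditions, so flat-lying edges on isolated particles should represent the original edges well.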